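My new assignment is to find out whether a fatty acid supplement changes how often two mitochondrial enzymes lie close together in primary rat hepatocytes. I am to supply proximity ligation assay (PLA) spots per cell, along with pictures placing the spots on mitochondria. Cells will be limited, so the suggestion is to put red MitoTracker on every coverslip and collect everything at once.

Staining everything would save cells, but it could leave me with an undercount. Bench experience in human HCT116 cells is that samples loaded with MitoTracker Red CM-H2XRos show fewer PLA spots, by an unknown margin. That may not carry over to rat hepatocytes, but I would want to check before trusting stained counts.

Such a check means loaded and vehicle-treated coverslips under both feeding conditions, imaged identically, ideally three times. I would need the loss, 1 − stained/unstained, to be small beside the supplement's effect and similar in both groups. Since I do not need number and position from the same cell, parallel coverslips are the cheaper precaution, although they are not proven to count better.

I will process both sets together. The unstained one gets whole-cell stacks, maximum projections and one threshold from controls missing a primary antibody. Hepatocytes can have two nuclei, so I will label spots divided by nuclei accordingly. I will also measure mitochondrial content and normalize if it differs. MitoTracker goes only on the coverslips I use for single-plane overlays.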